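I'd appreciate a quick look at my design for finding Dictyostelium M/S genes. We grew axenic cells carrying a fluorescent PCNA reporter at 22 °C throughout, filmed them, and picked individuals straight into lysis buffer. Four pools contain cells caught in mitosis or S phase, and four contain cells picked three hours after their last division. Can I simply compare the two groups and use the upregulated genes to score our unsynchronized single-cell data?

Yes, go ahead. Choosing samples by visible division misleads after cold-shock release, when the first wave poorly reflects normal M/S expression and nearly coincides with peak growth transcripts. Your cells stayed at growth temperature and were staged individually, so there is no recovery cycle to avoid.

Normalize the counts, test the M/S pools against the G2 pools with pools as replicates, and keep the genes significantly higher in M/S after multiple-testing correction. Score each single cell by their average scaled expression, bearing in mind that late-G2 cells may also score high.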